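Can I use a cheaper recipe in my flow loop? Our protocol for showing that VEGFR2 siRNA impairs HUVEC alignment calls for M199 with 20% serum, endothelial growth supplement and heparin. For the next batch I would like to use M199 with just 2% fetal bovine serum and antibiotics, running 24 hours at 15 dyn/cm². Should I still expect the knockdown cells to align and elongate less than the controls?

Yes. The substitution that loses this phenotype is changing the base to EBM-2, where VEGFR2-silenced HUVECs align and elongate normally at 2% serum. You are keeping M199, and the knockdown suppresses both responses in its complete and low-serum versions alike. The extra serum, supplement and heparin aren't needed to see it. Put your controls in the same lean recipe, make your usual checks of silencing and monolayer coverage, and go ahead with the cheaper medium.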